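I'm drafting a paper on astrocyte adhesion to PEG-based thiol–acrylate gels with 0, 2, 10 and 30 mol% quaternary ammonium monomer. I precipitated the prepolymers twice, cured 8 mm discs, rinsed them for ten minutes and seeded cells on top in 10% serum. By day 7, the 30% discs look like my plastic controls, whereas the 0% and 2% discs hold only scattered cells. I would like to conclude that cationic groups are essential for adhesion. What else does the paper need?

It needs a comparison with gels purified after curing. Precipitating the prepolymers and rinsing for ten minutes may leave solvent or unattached chains in the discs. These probably interfere with adhesion, and a strongly cationic surface overcomes the interference. Your 0% and 2% gels would suffer most, and cleaning could raise their counts severalfold, perhaps enough to match the 30% gels. Here is what I would do.

1. Make three groups of each formulation, staggering the casting so that you can seed them on one day.
2. Dialyze the first group against a large excess of water for several days, with daily changes, then disinfect for one hour in 70% ethanol. This is the group that matters most. Do not assume overnight will do, and try longer periods until the neutral counts plateau.
3. Rinse the second group as before. Rinse the third and add the ethanol hour, since ethanol may remove residues too.
4. Put all discs through three sterile PBS washes and one hour in medium at 37°C. Check stiffness and swelling in PBS on spares, as soaking can hydrolyze ester crosslinks.
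5. Seed with plastic controls. Count attached cells after a few hours, and measure live density, spread area and circularity (4π × area/perimeter²) on days 3 and 7. Watch for cells staying rounded on the 2% gels even if their numbers rise.
6. Work out the ratio of 30% to 0% density in each group. Run a two-way ANOVA on biological replicates and examine the charge-by-purification interaction.

If the ratio drops toward one because the neutral discs improve, "essential" has to go. If the gap survives, your claim is much stronger. Either could happen, since this effect has little evidence across cell types and its chemical cause is unidentified. For now, you can claim a charge effect only for the gels as you prepared them.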